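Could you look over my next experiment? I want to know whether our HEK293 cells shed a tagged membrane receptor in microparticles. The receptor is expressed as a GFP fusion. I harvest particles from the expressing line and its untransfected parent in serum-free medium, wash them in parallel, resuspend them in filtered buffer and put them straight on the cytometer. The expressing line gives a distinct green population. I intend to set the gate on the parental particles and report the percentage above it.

Go ahead with the gate you propose. Extra specificity controls are needed when microparticles are stained with an antibody, which can cling to particles lacking its target and outshine an isotype. Your fluorescence comes from GFP made by the cells, so there is no antibody to cling.

Acquire both preparations at the same settings and similar dilutions, set the threshold on parental autofluorescence, and repeat with independent harvests. Report the GFP-positive percentage among detected particles, since the cytometer will miss small or dim vesicles.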